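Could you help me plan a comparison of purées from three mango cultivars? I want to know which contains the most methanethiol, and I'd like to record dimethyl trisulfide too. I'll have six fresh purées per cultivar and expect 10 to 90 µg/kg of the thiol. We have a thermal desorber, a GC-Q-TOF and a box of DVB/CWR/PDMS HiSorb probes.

Plan around a thin-film SPME device paired with a glass-jacketed PDMS stir bar. Your steel-cored probes can miss methanethiol in mango purée spiked at several times your highest expected level. The pair measures down to about 5 µg/kg.

1. Condition the film and bar under nitrogen at 230 °C for an hour, or three hours between uses. One of each per vial is enough.

2. Put 3 g of purée and your internal standard in a 20 mL vial. Suspend both devices above it, seal, and extract for 150 minutes at 40 °C. You needn't stir.

3. Desorb them in one tube, splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, climb at 100 °C/min to 240 °C, and hold for five minutes. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column.

4. Before running the cultivars, compare the pair with your probes, because outcomes vary from lab to lab. Use the same extraction time and temperature, with triplicates of unspiked purée and purée given methanethiol alone at 10 and 100 µg/kg. The probes are acceptable if they recover it without extra polysulfides. Should both samplers fail, inspect the standard, matrix, film coating, trap and desorption settings.

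5. Calibrate in purée from 5 to 100 µg/kg. Estimate the detection limit as 3σ/S and the quantitation limit as 10σ/S, where σ is the standard deviation of the lowest standard's response and S is the slope. Back up anything under 5 µg/kg with spikes.

6. Keep to one sampler for dimethyl trisulfide. In fresh mango, a PDMS probe can give up to roughly four times the pair's signal, and which is nearer the truth is unknown.

Rank the cultivars using the pair, and call methanethiol undetected only where spike recovery is confirmed.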